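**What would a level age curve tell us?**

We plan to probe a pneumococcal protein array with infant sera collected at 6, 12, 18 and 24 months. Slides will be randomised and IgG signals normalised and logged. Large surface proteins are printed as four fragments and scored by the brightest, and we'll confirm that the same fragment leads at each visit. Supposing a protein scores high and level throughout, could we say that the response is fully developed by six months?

**Best answer**

Your score lets the largest of several measurements speak for them all. Such a summary is blind to anything happening below the leader, so once the leader stops moving, the whole set appears to have stopped.

An immunodominant fragment might reach a biological plateau, or the scanner's ceiling, by six months, while antibodies to the other three keep accumulating. You would then date maturity too early. Your confirmation wouldn't catch this, because a fragment stuck at the top wins at every visit. The evidence for this pattern comes from just one protein family, so test for it in yours.

For each infant, correlate every fragment pair across visits, then average over pairs and infants. Be wary of a strongly bound protein whose fragments agree no better than those of proteins near background. Plot its fragments against age and inspect the raw intensities for saturation. If one stays high and flat while others climb, score the protein as the mean of all four log signals, including the bright one, at every age.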